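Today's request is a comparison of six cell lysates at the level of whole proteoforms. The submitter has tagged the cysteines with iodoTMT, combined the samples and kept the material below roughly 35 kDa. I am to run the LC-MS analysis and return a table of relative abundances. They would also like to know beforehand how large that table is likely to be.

What I have to maximize is rows with six intensities. A confident sequence doesn't guarantee one, because reporters come off whole proteins efficiently only at energies too harsh for good sequencing. If I rely on stepped HCD at 30/40/50%, something like 25–30% of cysteine-bearing identifications will make a full row, and their ratios could look reassuringly correct.

So each precursor gets its own reporter scan, HCD at 80% normalized energy, alongside CID at 25% for the search. Giving up around 30% of identifications is worth it for a table about twice as long. I'll also use 2 m/z isolation and stepped FAIMS voltages, then drop any row lacking cysteine or a channel.

For the estimate, I multiply expected identifications by the share containing cysteine, then by about 0.6 for completeness. If the share is 0.4, every thousand identifications buys around 240 rows.

Those factors mostly reflect bacterial samples on one instrument. Before quoting a number, I'll run a little of this pool and replace them with my own.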